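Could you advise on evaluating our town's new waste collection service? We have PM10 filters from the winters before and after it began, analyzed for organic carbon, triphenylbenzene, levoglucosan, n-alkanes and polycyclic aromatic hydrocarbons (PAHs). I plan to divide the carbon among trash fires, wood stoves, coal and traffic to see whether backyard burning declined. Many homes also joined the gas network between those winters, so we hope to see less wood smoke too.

Add natural gas to your chemical mass balance for each winter in which it was burned. Otherwise the new connections could hide a real decline in trash fires.

Gas contributes little organic carbon but can contribute plenty of PAHs. When it is absent, the fit may increase trash burning to reproduce them, overriding triphenylbenzene, which is only one of its weighted constraints. An increase of roughly half is plausible, although support for that size is limited and may not extend to PM10.

For each winter, run an otherwise identical model without gas. Compare every source, and see whether the before-and-after difference survives. Use the modified pseudo-inverse normalized matrix to check whether benzo[ghi]perylene or the C30 and C32 alkanes are steering the trash estimate. Look for overpredicted triphenylbenzene, because R² and χ² may reveal almost nothing. Do not favor a run for assigning more of the carbon.

Finally, substitute trash and wood profiles one at a time. Present the change from the models containing gas, together with its range across these alternatives.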